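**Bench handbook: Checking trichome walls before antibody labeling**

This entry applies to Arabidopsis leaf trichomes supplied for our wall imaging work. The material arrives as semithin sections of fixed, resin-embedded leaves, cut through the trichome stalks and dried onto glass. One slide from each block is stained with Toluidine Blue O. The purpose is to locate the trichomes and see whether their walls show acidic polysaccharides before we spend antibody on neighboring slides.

1. Keep the routine timing. Whole trichomes freed by gentle stirring in chelator should get about an hour, probably because undamaged walls admit dye slowly. These are sections, so the knife has already exposed the walls.
2. Cover them with the usual section stain for a few minutes, since the dye reaches cut surfaces directly.
3. Rinse with water and mount, so that free dye does not obscure the color.
4. Record pinkish purple walls as positive under bright field, because that color indicates acidic polysaccharides. No extended incubation is needed.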